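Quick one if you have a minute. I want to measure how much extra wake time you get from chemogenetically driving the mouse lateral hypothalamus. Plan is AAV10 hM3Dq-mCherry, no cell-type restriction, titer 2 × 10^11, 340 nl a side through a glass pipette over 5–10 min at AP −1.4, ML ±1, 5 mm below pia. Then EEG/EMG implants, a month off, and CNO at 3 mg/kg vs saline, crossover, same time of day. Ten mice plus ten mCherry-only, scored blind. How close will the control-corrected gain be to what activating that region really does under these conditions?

The main thing that could inflate your gain is expression outside the lateral hypothalamus, because the mCherry controls cannot subtract it. The tuberomammillary histamine neurons are an obvious candidate, roughly 1 mm behind your site. As a rough estimate, 340 nl fills a sphere of 0.4 mm radius, or about 0.75 mm if confined to extracellular space. With slow delivery and your modest titer, assuming it is per ml, expression should fall off steeply towards that edge. A few histamine cells might be labelled, but you would need substantial recruitment to add much to the strong arousal driven by local orexin, glutamatergic and GABAergic neurons. That is unlikely here. Some expression in the adjacent zona incerta is more probable, but should also be secondary with well-centred injections.

CNO at 3 mg/kg can affect sleep by itself, partly through conversion to clozapine. That effect should be small beside the hypothalamic response, and subtracting the CNO-minus-saline difference in your mCherry mice addresses it directly.

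I would expect the corrected gain to be close to the true effect, probably a large increase in wake lasting several hours, with any bias from spread likely smaller than the variation between mice. It will be the net effect of driving all transduced cell types, including sleep-promoting MCH neurons, which is what you asked for. Go ahead as planned, map mCherry through the posterior hypothalamus to confirm placement, and score long enough to capture both the return of sleep and any rebound.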